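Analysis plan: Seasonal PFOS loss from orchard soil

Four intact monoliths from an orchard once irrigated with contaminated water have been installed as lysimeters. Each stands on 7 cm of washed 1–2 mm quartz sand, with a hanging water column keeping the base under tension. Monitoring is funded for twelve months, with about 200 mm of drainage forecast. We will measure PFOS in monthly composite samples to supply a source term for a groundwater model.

The 7 cm of sand held under tension may control what reaches the samples. Air-water interfaces in drained sand retain PFOS, so monthly concentrations could badly understate the source term.

We will estimate the breakthrough drainage as D = L(θ + KA), using thickness L, water content θ, interfacial partition coefficient K and interfacial area per volume A. Provisional values of θ = 0.07, K = 0.15 cm and A = 43 cm⁻¹ give about 460 mm, or more than two years of drainage. Support for these values is limited, so K will also be varied from 0.03 to 0.6 cm.

Our target is a delay under 20 mm. We will therefore reseat the monoliths on fine stainless mesh over perforated plates, first checking this unproven base with PFOS and a conservative tracer under slow, unsaturated flow.

Where reseating is impossible, we will model bed retention and seek longer monitoring. At closure, all remaining sand will be extracted with its pore water. The source term will combine bed and leachate masses and be checked against the soil inventory.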